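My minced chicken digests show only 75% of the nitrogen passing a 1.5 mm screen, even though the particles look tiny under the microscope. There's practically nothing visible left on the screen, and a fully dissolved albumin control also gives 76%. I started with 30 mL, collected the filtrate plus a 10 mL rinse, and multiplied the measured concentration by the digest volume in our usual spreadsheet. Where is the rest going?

The missing nitrogen is almost certainly in your filtrate, and the spreadsheet is using the wrong volume. The rinse took you from 30 mL to about 40 mL, but you multiplied the diluted concentration by 30. That gives 30/40, or 75%, of the true amount. Correcting it puts the chicken at about 100% and the albumin at 101%, which fits the empty screen.

Change the formula to use the total volume collected, including the rinse. On the next run, measure that volume or weigh it in a tared tube, taking 1 g as about 1 mL. Alternatively, make every filtrate up to 50 mL and use that figure. Mix well just before sampling, because fine particles settle, and subtract an enzyme-only blank if you don't already, since the enzymes contribute nitrogen.

To confirm, assay an albumin solution directly and after screening and rinsing. The total nitrogen should agree within a few percent. If it still falls short with the measured volume, look for liquid left in the tube or under the screen.

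Earlier results can be recalculated without repeating the digests wherever you know the rinse volume, so check other runs that used this spreadsheet. Since essentially all the chicken passes at this time point, you'll need earlier samples or a finer screen to see differences between treatments.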